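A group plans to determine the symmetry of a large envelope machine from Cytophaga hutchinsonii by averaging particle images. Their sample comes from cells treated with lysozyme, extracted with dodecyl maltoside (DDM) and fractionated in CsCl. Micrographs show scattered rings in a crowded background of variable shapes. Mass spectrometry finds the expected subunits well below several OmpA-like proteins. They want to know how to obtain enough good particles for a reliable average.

Begin with how a protein reaches this fraction. Centrifugation selects for the size and density of whatever carries it. OmpA-like proteins bind peptidoglycan, and lysozyme has limited access to the wall in intact cells. Surviving fragments could therefore gather many such proteins into particles that escape clarification but pellet and band with the rings. More images or another gradient would sample much the same mixture.

Cutting the shared support should make the contaminants small while the machine stays large. The essential sequence is thus to expose the wall, concentrate it, digest it and spin again.

1. Lyse washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% DDM, with nuclease and protease inhibitors.
2. Remove debris at 10,000 × g for 25 minutes at 4 °C.
3. Spin the supernatant at about 140,000 × g for 40 minutes at 12 °C.
4. Resuspend the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and **0.5 mg/mL lysozyme for 15 minutes at 37 °C**. Try longer, cooler digestion for a fragile complex.
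5. **Repeat the high-speed spin**, leaving released proteins in the supernatant.
6. Resuspend in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA. Add CsCl to 30% (w/v) and spin at about 215,000 × g for 17 hours in a small swinging-bucket rotor.
7. Dilute fractions in buffer with 500 mM NaCl and 0.5% DDM, then pellet and resuspend them to remove CsCl.

Use gels, negative staining and mass spectrometry to confirm that target subunits dominate. Before averaging, check that the rings vanish in a subunit deletion mutant, if available, and compare detergents, because rings can stack artificially.

The wall fragments are inferred, and the benefit rests on qualitative evidence from one species, without timing being tested alone. Compare both digestion orders on a split harvest.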